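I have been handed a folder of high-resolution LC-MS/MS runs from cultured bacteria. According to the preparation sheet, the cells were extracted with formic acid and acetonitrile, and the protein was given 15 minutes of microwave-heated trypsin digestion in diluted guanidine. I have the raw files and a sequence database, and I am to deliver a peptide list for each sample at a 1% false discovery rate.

Such brief digestion may leave mostly long, partly cut peptides. My usual two missed cleavages would exclude them without any warning, whereas five should give roughly two to three times the identifications. First I will plot M = z × (m/z − 1.0073) for every fragmented precursor, identified or not, looking for a large share above 3,000 Da. Then I will allow five missed cleavages and 6,000 Da, widening length and charge to match. Since that expected gain rests on limited evidence, I will compare limits two through five at 1% FDR, continue if counts still climb, and keep the smallest near the plateau.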